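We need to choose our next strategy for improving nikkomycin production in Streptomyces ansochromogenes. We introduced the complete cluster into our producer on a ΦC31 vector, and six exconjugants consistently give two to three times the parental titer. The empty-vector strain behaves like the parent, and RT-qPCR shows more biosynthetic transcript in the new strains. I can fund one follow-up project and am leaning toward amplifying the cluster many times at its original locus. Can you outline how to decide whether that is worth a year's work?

First find out whether one copy at the ΦC31 site performs as well as your two-copy strains. Amplification at the original locus is a bet on dosage, but your experiment also changed chromosomal context. A relocated copy alone can raise titer severalfold, or give no gain. Your empty vector covers only the backbone and site disruption, and consistent exconjugants are expected either way.

1. Delete the native cluster and confirm that nikkomycin disappears. Where feasible, remove everything the construct carries, or leftover regulatory and resistance genes will end up duplicated.
2. Put the same construct into the deletion strain and the parent. It should be cloned from that parent or sequenced to exclude differences.
3. Establish copy number and position by pulsed-field electrophoresis, Southern blotting and junction sequencing. High producers may have further insertions at secondary sites.
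4. Ferment several independent clones of each type together with the parent and empty-vector strain, and compare distributions.
5. Let E be the empty-vector titer, R the relocated single-copy titer and D the two-copy titer. Relocation contributes R − E, and also having the native copy contributes D − R.
6. Track biosynthetic, regulatory and resistance transcripts through the fermentation. Higher expression fits both explanations, so let the titers guide the decision.

If R matches E and D exceeds both, dosage is supported and amplification is a reasonable investment. If R matches D, moving the cluster suffices, and your present result gives no reason to expect gains from amplification. In that case, examine precursor supply, which could be capping both strains, and consider comparing integration sites. An intermediate R suggests that both contribute, so weigh the two differences.

Evidence for position effects in native producers is thin, and labs have had mixed outcomes. Measure R in your own strain before committing the year.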